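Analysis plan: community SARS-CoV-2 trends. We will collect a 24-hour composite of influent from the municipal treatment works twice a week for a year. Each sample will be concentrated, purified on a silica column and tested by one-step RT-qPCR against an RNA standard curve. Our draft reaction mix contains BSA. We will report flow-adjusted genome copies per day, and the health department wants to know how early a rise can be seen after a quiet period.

Early warning depends on detecting scarce RNA, so we will settle the mix before surveillance begins. BSA alone may leave sensitivity unused. For norovirus in at least one column-purified source-water concentrate, it advances Ct by about a cycle at best, whereas T4 gene 32 protein (gp32) advances it by several. Laboratories differ in what they find, and our virus and water are different, so gp32 is our first candidate to test.

We will add equal amounts of SARS-CoV-2 control RNA to purified wastewater extract and to clean water. Each will run in triplicate on one plate, in our BSA mix with and without 25 ng/µL gp32, alongside unspiked extract and no-template controls. The spike will be well above the extract's own signal.

During surveillance, every extract will have a spiked control. Any that trails water by more than about two cycles will be diluted or repurified and retested.

If gp32 restores detection or lowers the extract's Ct beyond replicate scatter, we will use it in all samples and standards for the whole year. Otherwise, we will keep the draft mix.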